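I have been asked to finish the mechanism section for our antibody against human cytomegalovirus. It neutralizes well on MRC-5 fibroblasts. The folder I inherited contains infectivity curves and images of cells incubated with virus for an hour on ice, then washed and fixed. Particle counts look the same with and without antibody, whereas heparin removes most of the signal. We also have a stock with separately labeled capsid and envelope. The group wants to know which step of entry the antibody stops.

I am tempted to write "post-attachment," but these images cannot support that. This virus attaches in stages, and on ice I may mostly be seeing tethering to heparan sulfate. The heparin control only shows that I can detect that tethering. An inhibitor can leave it intact and still halve the particles that cells retain at 37°C. Above all, I need a warm binding measurement, with penetration scored separately.

1. I will preincubate virus for two hours at 37°C with buffer, a neutralizing dose of antibody, or an isotype control, then split each mixture among cold binding, warm binding and infectivity assays.
2. The cold samples will bind for 60–90 minutes on ice before I wash and fix them.
3. The warm samples will receive virus directly at 37°C for 20 minutes. I will replace it with medium containing the same treatment and fix 100 minutes later.
4. I will count all particles per cell, surface and internal, without protease stripping.
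5. I will score capsids lacking envelope signal as penetrated.

From the warm samples, A is treated particles per cell divided by control particles per cell. P is the treated penetrated fraction divided by the control fraction. Relative capsid delivery is roughly A × P, so if relative infection is far lower, something remains unexplained.

Reduced cold binding would mean impaired initial attachment. Normal cold binding with low A would suggest impaired stable attachment. Normal binding at both temperatures with low P would support a penetration block. Both ratios could fall, and another cell type could behave differently.

To check a later block, I will add antibody after cold binding, warm the cells, and see whether a brief polyethylene glycol pulse restores infection without boosting controls. Rescue would implicate fusion or preceding uptake without excluding an attachment effect.

The evidence for this temperature discrepancy is thin and its cause unproven. Degradation could also lower warm counts, so I will include early time points. For now, my draft will say, "Binding on ice was not reduced; stable attachment at 37°C was not tested."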